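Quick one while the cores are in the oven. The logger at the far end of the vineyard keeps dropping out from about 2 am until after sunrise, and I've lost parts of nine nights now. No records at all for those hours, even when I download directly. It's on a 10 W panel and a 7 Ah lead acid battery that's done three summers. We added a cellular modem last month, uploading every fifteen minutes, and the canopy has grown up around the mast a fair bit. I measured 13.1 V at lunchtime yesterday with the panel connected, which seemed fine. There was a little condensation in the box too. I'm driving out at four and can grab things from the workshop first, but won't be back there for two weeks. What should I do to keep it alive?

The battery is almost certainly running flat overnight. The modem added load, the canopy cut charging, and three summers have reduced capacity. Your 13.1 V only shows that the panel was charging it.

- Take a fresh, fully charged battery, ideally a deep cycle of 35 Ah or more. A 50 mA average draw uses about 17 Ah in two weeks, so that would last even without sun.
- Cut uploads to every six hours, with the modem powered off between them. Keep the measurement interval as it is.
- Clean the panel and raise it above the vines, facing the equator. Fit 20 to 30 W if you have one and the regulator can take it.
- Add desiccant, seal the cable entries and clean any corroded terminals. Pack a multimeter, fuses and a spare regulator.

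Download the data before disconnecting anything. If battery voltage is logged, a slide toward 11 V before each gap confirms the diagnosis. If it holds above 12 V, look for a loose or damp power connection.

Before leaving, check that charge reaches the battery, watch one upload succeed, and add minimum voltage to the uploads. If you can't find a better battery, unplug the modem and log locally for the fortnight.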